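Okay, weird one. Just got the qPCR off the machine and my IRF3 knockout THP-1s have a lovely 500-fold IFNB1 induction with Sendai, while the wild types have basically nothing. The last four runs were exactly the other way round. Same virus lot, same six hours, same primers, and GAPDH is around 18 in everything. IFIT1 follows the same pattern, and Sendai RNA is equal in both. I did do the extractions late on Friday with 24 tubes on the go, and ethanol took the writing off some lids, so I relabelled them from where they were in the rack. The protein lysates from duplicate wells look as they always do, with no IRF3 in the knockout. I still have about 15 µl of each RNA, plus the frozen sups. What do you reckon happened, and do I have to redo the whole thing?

You almost certainly swapped the wild-type and knockout tubes when you relabelled them. A clean reversal after four consistent runs, with IFIT1 following and the duplicate lysates looking normal, is just what that would produce. Equal GAPDH and Sendai RNA show that the extraction and infection worked, but can't tell you which sample is which.

You probably don't need to redo everything, as you can check with what you have.

- Run an IFNβ ELISA on the frozen sups. They weren't relabelled, so interferon in the infected wild types and little or none in the knockouts would place the mistake after harvest. ELISA is better than a reporter assay here because the sups contain Sendai.

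- Genotype the RNA itself. Make fresh cDNA from 2 to 3 µl, amplify across the IRF3 guide site and Sanger sequence it, or use a size difference if the deletion is large enough. This identifies the tubes independently of the result you expect. Ordinary IRF3 qPCR is less reliable, since edited transcripts can persist.

- Repeat IFNB1 and GAPDH on that fresh cDNA, alongside known samples from an earlier run. If the pattern returns to normal, the RNA labels were right and the swap happened during reverse transcription or plate loading.

If genotyping confirms the swap and you can account for every tube, correct the labels and record what happened and how you checked. Genotype won't distinguish replicates or other treatments within a line, so exclude the run if those remain uncertain. Don't just flip the labels because the result looks backwards. If the sups are reversed too, suspect a plating mix-up and repeat from verified cells.

If this was only a fifth replicate, I'd mark it as compromised by uncertain labelling and use the four good runs, or set up another, which may be less work than the detective job. Next time, number both lids and sides with an ethanol-resistant marker and photograph the rack before starting.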